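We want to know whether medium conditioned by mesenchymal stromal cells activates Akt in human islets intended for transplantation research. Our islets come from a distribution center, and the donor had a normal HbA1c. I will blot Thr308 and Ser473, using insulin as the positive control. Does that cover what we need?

Your insulin control may stay flat, leaving a negative result uninterpretable. Despite a normal HbA1c, distributed islets are often hormone resistant, partly because ongoing mTOR/S6K1 activity interrupts signaling below the receptor. Add a control that eases this feedback: 100 ng/mL IGF-1 together with the sensitizer MSDC-0160 for 90 minutes at 37°C, with serum present. Try 10, 20 and 50 µM, keeping the lowest that clearly increases both sites relative to total Akt. Reports are mixed, so confirm the benefit against vehicle and each agent separately in your own preparation.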